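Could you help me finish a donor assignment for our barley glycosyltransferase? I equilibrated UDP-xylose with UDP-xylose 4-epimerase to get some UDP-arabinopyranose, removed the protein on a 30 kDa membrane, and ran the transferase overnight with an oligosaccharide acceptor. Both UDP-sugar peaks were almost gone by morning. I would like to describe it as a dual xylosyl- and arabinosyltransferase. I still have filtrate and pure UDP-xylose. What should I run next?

Find out which sugars ended up on the acceptor. Even a trace of epimerase in your filtrate could feed both pools into one reaction overnight, and the membrane rating does not exclude that.

1. Tonight, mix filtrate with fresh UDP-xylose and leave out the transferase. If UDP-arabinose increases, you have carryover. Filtrate alone is already equilibrated and would tell you nothing.
2. If it is active, separate the sugars from the protein chromatographically, check their recovery and repeat that test.
3. Rerun the transferase reaction with early time points. Xylose and arabinose add the same mass, so identify the transferred sugar by composition analysis or NMR, compared with untreated acceptor.
4. Try your pure UDP-xylose alone, then purified UDP-arabinose.
5. Include a tube without transferase, and check that donor loss beyond that background matches product and UDP. Some overnight loss may simply be breakdown.

Claim dual activity if both sugars are transferred in reactions free of epimerisation. Until that is settled, a confirmed product supports only "at least one donor is accepted".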